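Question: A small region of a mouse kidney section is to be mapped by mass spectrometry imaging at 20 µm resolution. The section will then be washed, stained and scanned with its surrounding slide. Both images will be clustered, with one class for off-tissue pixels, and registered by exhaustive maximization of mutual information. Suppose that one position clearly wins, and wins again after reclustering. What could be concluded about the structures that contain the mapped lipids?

Model answer: The competing positions vary in background content as well as in correctness. When a score rises with an irrelevant characteristic, it favours the same wrong candidates every time, so repetition cannot expose the error. Likewise, enlarged stem cells in the fly intestine tend to score as misshapen, because outline complexity increases with area.

Here, a window's blend of bare slide and tissue corresponds to cell area. Mutual information ignores the meaning of labels, so a lipid cluster over bare slide can score well despite the off-tissue class. This draws small infrared maps toward background, and should be suspected with mass spectrometry. Lipids from deep in the kidney might be assigned to its outer cortex. The win alone therefore establishes no anatomical assignment.

To settle it, identify background in both images, using ion signals before normalization, and measure the fractions of pixels that are background in one image only (m) and in both (b). Search again using restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b), with α initially 0.25. This softly penalizes tissue–background pairs while leaving tissue correspondences open. If background produced the first peak, the map should move to a position with smaller m and better anatomical agreement. Assign lipids only once vessels and other internal landmarks coincide and the position withstands changes in α.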